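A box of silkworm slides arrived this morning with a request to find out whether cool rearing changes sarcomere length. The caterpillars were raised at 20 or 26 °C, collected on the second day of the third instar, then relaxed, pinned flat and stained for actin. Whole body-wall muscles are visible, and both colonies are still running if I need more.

Would these caterpillars have been equally big? Probably not, given how temperature affects growth. Fruit fly larvae gain sarcomere length as they enlarge, even within one stage. If silkworms do likewise, subtracting one group mean from the other could mostly measure growth. The fly results aren't uniform across labs, so my slides must show whether it applies.

I'll settle on one longitudinal muscle in one segment and log two numbers per fibre: its full length and its sarcomere length. Regressing the second on the first within each temperature gives a slope. Multiplying that by the difference in average fibre length tells me roughly how far size could mislead me.

Before testing temperature, I'll lock in fibre-length limits that both groups satisfy. Flies have been compared at 400–500 µm, but silkworms need their own limits. Each caterpillar contributes one average from qualifying fibres, and I'll count the rejects and check the remaining lengths are balanced. If few qualify, I'll dissect similarly sized animals with identical pinning.

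Any remaining difference could still be indirect. Fly sarcomeres shorten with the Tubby body shape and can lengthen when contraction falls, so I'll compare the colonies' proportions and activity.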